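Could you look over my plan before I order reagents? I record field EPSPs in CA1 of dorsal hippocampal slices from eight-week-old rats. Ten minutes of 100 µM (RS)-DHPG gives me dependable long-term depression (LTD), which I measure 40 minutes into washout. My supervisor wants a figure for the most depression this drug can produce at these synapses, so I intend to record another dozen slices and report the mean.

Order enough to work at 1 mM, about 3.7 mg per 20 mL. Your present concentration lies near the dorsal EC50 of roughly 120 µM, so extra slices would only refine a value around half the maximum.

Give separate slices vehicle, 10, 30, 100, 300, 1,000 or 3,000 µM, and fit a Hill curve with a free slope. Report its plateau only if it is well constrained and 1 and 3 mM agree. Evidence for this range is limited, so also confirm that fibre volleys hold steady and combined mGlu1 and mGlu5 antagonists prevent the depression.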